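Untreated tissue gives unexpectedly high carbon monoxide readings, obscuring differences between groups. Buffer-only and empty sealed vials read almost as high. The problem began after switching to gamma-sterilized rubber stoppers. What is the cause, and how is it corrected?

The stoppers are almost certainly the source. Gamma irradiation generates CO in rubber, which then seeps into the sealed headspace. That explains both the timing and the high readings in empty vials.

1. Confirm it by sealing empty vials with the irradiated stoppers and with the old type or a non-irradiated equivalent, three to five of each. Purge with CO-free gas, then read immediately and after your usual incubation, using separate vials for each time. CO that builds up only with the irradiated stoppers settles it. Inject the purge gas directly as well. If that reads high, or both closures do, check the gas supply, scrubber and syringe.

2. Return to the previous stoppers, or use non-irradiated PTFE-faced silicone septa. Headspace CO assays rarely need sterile closures. If yours does, autoclave non-irradiated ones, air them and test them, since heat can also release CO from rubber. Check that any new septum holds a low CO standard for your longest wait before injection.

3. If you must use the current stock, try degassing the stoppers for several days in a vacuum oven at about 60 °C, within their rating. Use them only if blanks stay low over a full run. Washing or purging alone won't last, because more CO diffuses out from inside the rubber.

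4. Before using valuable tissue, run empty vials, buffer blanks, standards and untreated tissue. Aim for consistent blanks below about a tenth of the tissue signal. Keep the time from sealing to injection uniform, protect vials from light and blank each new lot of closures.

Treat the measurements made since the switch as unreliable, including any apparent lack of difference between groups. Blank subtraction is unlikely to rescue them, because the background is nearly the whole signal and can vary between stoppers. Repeat them from tissue kept at −80 °C if you have it, or from fresh samples if it was thawed or stored with those stoppers.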